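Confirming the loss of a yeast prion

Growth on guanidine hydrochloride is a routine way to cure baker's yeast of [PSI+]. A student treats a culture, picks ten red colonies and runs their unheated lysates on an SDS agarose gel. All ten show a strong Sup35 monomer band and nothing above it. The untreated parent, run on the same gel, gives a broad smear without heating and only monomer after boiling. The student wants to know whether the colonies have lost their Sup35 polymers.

Conventional scoring is sufficient here. An uncharacterized prion domain would need both boiled and unheated aliquots, with a smear in either counting as evidence of amyloid, because some amyloids resist boiling or enter the gel only after it. The parental lanes, however, show that these polymers migrate unheated and dissolve when boiled. The colonies carry the same protein, so retained polymers should have appeared in the lanes already run. The student should record all ten as having no detectable Sup35 amyloid, in agreement with their color, without running boiled aliquots.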